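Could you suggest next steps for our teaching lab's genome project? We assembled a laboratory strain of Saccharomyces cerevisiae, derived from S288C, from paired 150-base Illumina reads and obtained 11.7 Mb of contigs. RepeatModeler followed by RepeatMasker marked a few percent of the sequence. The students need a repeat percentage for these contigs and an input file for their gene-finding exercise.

Use your existing result. Those programs can fall far short when an assembly contains long satellite arrays, which calls for a Tandem Repeats Finder pass after hardmasking interspersed elements. Budding yeast lacks extensive satellite DNA, however, and short reads collapse its ribosomal array, so these contigs have no large hidden tandem fraction.

Have the students divide the merged RepeatMasker length by total contig length, then softmask those intervals with `bedtools maskfasta -soft` for gene finding. They should name the pipeline beside any class percentages, since another could split the same total differently.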